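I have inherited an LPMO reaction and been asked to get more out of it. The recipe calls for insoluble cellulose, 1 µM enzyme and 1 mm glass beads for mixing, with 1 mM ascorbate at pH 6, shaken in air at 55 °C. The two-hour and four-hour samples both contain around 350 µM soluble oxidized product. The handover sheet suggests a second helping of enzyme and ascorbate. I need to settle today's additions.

My instinct says that ascorbate cannot survive four hours like that, but nothing here shows it is gone. At about one ascorbate per cut, I can account for 350 of the 1,000 µM. Side reactions and oxidized sites on the solid took some more, yet there could still be enough. The enzyme may simply have died first.

If so, the suggested top-up could cost me product. Surplus ascorbate probably makes extra hydrogen peroxide, which would damage the enzyme I had just added. I cannot predict how sensitive ours is, so I need an enzyme-only tube.

I'll divide the stalled slurry among that tube and four others: enzyme plus ascorbate, ascorbate only, cellulose plus ascorbate, and no addition. Doses will match the recipe, and the enzyme will be copper-loaded. After 20 hours I'll filter, treat with endoglucanase and quantify oxidized dimers and trimers, adjusting for added volume.

If enzyme alone revives production and the enzyme-free tubes match the control, inactivation explains the stall. Unless the combination does better, I'll add only enzyme. I'll retest before another round, because the reductant must eventually run out.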